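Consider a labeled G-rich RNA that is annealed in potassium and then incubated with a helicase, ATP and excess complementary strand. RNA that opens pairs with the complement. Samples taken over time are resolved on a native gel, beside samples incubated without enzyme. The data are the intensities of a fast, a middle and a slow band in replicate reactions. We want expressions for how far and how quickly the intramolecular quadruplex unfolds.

A captured strand carries no record of the structure it came from. Annealing can produce both intramolecular quadruplex, M, and intermolecular quadruplex, H, and either gives the same duplex, D.

First, identify the species. Usually M runs fastest and H slowest. Confirm this with folded RNA alone, a duplex marker and RNA annealed in lithium, where H should diminish. A slow band present without protein cannot be an enzyme complex.

Second, remove differences in loading. Intensity is proportional to the number of labeled strands, so for every lane, including time zero and controls, define T = M + D + H, adding any other RNA species. Then m = M/T, d = D/T and h = H/T. Plot all three against time, with and without enzyme.

Third, apply conservation. With three species, m + d + h = 1, so:

d(t) − d(0) = [m(0) − m(t)] + [h(0) − h(t)].

Only the first bracket reflects intramolecular unfolding. It can be zero while the second supplies the entire product. Using D/(D + M) inflates the estimate further and is adequate only when H is negligible throughout. Subtracting a control does not help, because enzyme-driven loss of H remains in the difference.

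Fourth, divide the first bracket by the starting fraction:

U(t) = 1 − m(t)/m(0).

Treat h likewise. Test across replicates whether m falls, and whether it falls more than with trap alone. If it is flat, report no detectable intramolecular unfolding and confirm enzyme activity on a less stable, two-tetrad quadruplex.

Fifth, fit each declining fraction to f(t) = c + A·exp(−kt). Report k as an apparent rate with that species' starting abundance. Compare the size and rate of each loss with the duplex gain to identify the source.

Evidence that helicases spare M is narrow, so check each enzyme and substrate. Unfolding that reverses before capture is invisible, and if the forms interconvert, losses show only net change.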